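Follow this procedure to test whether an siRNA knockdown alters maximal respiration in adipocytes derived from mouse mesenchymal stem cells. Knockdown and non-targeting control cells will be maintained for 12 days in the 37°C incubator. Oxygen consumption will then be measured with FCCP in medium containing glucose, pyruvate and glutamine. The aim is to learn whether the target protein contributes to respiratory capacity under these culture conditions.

A rushed run can mistake unequal cell numbers or a poor FCCP dose for a change in capacity, so those need attention. Assay temperature becomes an extra concern when these adipocytes have been adapted to 31°C, because their higher maximum shows in a 31°C assay and is hidden at 37°C. Here both groups live at 37°C, so there is no cool adaptation to conceal.

1. Set the analyser to 37°C, because this matches the culture conditions you are asking about.
2. Distribute both groups across the same plate, so that run and position effects do not favour either.
3. Titrate FCCP for each group, since too little or too much understates the maximum.
4. Finish with rotenone and antimycin and subtract the remaining rate, which is non-mitochondrial.
5. Normalise to cell number, because transfection can cause cell loss.
6. Repeat with independent, confirmed knockdowns, as wells from one transfection are only technical replicates.

Run the standard assay at 37°C alone, and take the difference between the corrected maxima as the effect of the knockdown under these conditions.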